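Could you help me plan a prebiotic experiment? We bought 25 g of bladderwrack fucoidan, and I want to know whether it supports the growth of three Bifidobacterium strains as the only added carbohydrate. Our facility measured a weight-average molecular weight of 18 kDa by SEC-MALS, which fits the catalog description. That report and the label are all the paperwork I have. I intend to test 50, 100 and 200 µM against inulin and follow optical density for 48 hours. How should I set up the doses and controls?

First confirm that this lot contains fucose and sulfate. A powder with no detectable fucoidan can still return a believable molecular weight, and mannitol or glucose in it could feed your strains and imitate a prebiotic effect.

1. Look for the infrared sulfate band at 1210–1260 cm⁻¹. Carbohydrate bands at 1000–1100 cm⁻¹ prove little.
2. Hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for two hours, dry, redissolve and filter. Run anion-exchange chromatography with pulsed amperometric detection against fucose, glucose, mannitol and uronic acid standards. Fucose should be a major component per gram of powder. Run an unhydrolyzed portion to reveal free sugars.
3. Obtain carbon and sulfur by combustion. Sulfates per sugar are roughly 2.25 × (%S/%C), assuming six-carbon residues and that all sulfur is bound sulfate.

Replace the lot if fucose or sulfate is missing. If all three tests support fucoidan, your nominal doses are 0.9, 1.8 and 3.6 mg/mL. Match inulin by mass, and include uninoculated wells, cultures without added carbohydrate and controls matching any free sugars.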